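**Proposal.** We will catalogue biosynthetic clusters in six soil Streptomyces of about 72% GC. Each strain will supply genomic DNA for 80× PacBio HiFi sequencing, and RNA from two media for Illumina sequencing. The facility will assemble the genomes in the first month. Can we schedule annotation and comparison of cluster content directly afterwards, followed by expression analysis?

**Review.** Comparing content means trusting absences, and sequences that a method recovers poorly can look absent. With two platforms and this much GC, I thought of hybrid assemblers, which can omit clusters, probably because of uneven short-read coverage. Labs' experiences differ, so such hybrids need checking against independent long-read assemblies.

That failure, however, requires a genome built on a short-read graph. Your Illumina reads come from RNA and serve the expression analysis. The genomes will be built entirely from accurate long reads, so there are no Illumina gaps to inherit. Keep the schedule, annotate the assemblies once they pass ordinary quality control, and proceed to the comparison.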